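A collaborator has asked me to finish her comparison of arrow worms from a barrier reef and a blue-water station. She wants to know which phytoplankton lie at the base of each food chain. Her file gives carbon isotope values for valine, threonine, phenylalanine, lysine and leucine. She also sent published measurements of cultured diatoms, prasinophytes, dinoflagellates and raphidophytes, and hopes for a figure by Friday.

I notice that she has no isoleucine, so I cannot assume the published separation holds. Losing lysine would be tolerable, but losing isoleucine blurs diatoms into prasinophytes, possibly the very difference between her stations. That rests on one library, so I will check. I will fit discriminant models to the cultures using all six compounds and then her five, centring each sample on its own panel mean, and compare cross-validated confusion for that pair. If they merge, I will request isoleucine or plot them as one source, explaining that the contrast is unresolved.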